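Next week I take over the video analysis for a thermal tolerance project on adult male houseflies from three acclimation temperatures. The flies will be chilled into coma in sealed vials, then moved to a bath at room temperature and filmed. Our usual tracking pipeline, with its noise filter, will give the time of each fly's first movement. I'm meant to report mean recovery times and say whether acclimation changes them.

My first thought is whether these times need the extra work that heat assays do. With houseflies in submerged vials, the tracker's last movement comes earlier than an observer's under constant heat, yet the same threshold gives a higher critical thermal maximum on a ramp. Why that happens is still open. If I were timing heat knockdown, I'd hand-score videos from every assay and treatment and keep the bias estimates apart.

But I'm timing the first movement after chill coma. For that endpoint, in this kind of setup, automated and manual scoring show no detectable difference. My animals are adult males in a water bath, so I'm within the conditions where that holds. I don't need to know what causes the heat biases to rely on it, and importing either heat offset would only introduce an error.

I'll run the pipeline as usual and measure recovery from the moment of transfer to the first movement that passes the filter. Then I'll compare the three acclimation groups and report the automated times as they stand.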